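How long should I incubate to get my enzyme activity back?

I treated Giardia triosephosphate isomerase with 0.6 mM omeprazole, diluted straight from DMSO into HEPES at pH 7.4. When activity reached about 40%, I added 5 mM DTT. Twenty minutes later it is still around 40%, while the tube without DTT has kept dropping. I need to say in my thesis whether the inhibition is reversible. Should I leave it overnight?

Count free thiols before spending a night waiting, and report no reversal unless activity actually climbs. Your flat trace shows that DTT quenched the remaining drug.

People expect rescue because acid-activated omeprazole makes a disulfide. Yours was never acidified, and under those conditions it can make an adduct that DTT won't cleave. The likely explanation is a carbon-sulfur bond between cysteine and benzimidazole C2, in which case waiting is unlikely to help.

Take modified enzyme before and after 15 minutes in 5 mM DTT, along with a drug-free control. Centrifuge, desalt thoroughly and measure protein again, because the modified enzyme can precipitate. Run Ellman's assay in SDS in a 1 cm cuvette. Thiols per monomer equal ΔA412/(13,600 × monomer molarity).

If the missing thiols stay missing, write "DTT-resistant modification under these conditions". If they return without activity, look for lasting structural damage. Don't claim a proven thioether, since support for that structure is thin. Reducing in denaturant will test for a buried disulfide, and tandem mass spectrometry can show what remains attached.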